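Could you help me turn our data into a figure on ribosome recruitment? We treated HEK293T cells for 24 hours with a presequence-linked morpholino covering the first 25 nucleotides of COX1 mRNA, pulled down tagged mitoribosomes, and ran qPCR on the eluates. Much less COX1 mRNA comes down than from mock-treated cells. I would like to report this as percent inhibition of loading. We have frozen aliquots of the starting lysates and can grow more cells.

Measure COX1 mRNA in those lysates first. Although morpholinos do not cleave RNA, one that blocks COX1 translation can rapidly and strongly deplete the transcript in cells. Eluates alone would then exaggerate the loading defect.

1. Calculate treated-versus-mock fold changes as 2^(−ΔΔCt). Check inputs against a nuclear reference and several untargeted mitochondrial transcripts. Selective loss appears with both.
2. Correct eluates for ribosome recovery, then calculate relative loading = bound fold change ÷ input fold change. Percent inhibition is 100 × (1 − relative loading). Equal falls in both give no evidence of a loading defect.
3. Repeat a few hours after delivery, when more transcript should remain. Confirm silencing by labeling new mitochondrial proteins under emetine.
4. Include a morpholino binding around nucleotide 200, and verify that it spares both translation and the mRNA.

Plot input abundance beside corrected loading. Impaired translation is only the proposed cause of depletion, since labs disagree on whether ribosome inhibitors lower, raise or spare this mRNA. Measure the input in your own cells for every target.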